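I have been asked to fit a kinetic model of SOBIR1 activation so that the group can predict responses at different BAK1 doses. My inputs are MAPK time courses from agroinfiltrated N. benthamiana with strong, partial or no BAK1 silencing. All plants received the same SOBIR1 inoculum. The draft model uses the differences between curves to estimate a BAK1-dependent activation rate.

Equal inoculum does not let me hold total receptor constant. BAK1 knockdown reduces SOBIR1 protein, the opposite of what its abundant kinase-dead form would suggest. My fitted rate would absorb that loss and distort every prediction.

I will request receptor measurements before collapse for each condition and enter abundance separately. To constrain activation, I also need unsilenced leaves expressing wild-type or dominant-negative BAK1, with comparable SOBIR1 levels and phosphorylation expressed as Pro-Q Diamond over Sypro Ruby intensity. Until then, I cannot separate the activation rate from receptor supply.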